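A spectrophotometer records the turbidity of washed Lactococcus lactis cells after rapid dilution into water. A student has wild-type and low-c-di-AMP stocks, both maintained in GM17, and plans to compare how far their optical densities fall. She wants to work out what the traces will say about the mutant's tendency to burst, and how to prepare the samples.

Apart from dilution and swelling, turbidity falls because cells rupture. Rupture occurs when existing turgor plus the rise caused by water exceeds what the wall can bear. Growth conditions probably set that first term, although this remains unmeasured. If GM17, heart infusion or NaCl keeps both strains below the limit, their traces will look alike on any instrument.

Therefore, reserve GM17 for starters. Dilute both strains 1:100 into unsalted glucose-yeast extract broth, harvest near OD600 0.5, wash and record. Check the medium effect with a mutant rescue culture containing 0.2 M NaCl, which should clear less.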